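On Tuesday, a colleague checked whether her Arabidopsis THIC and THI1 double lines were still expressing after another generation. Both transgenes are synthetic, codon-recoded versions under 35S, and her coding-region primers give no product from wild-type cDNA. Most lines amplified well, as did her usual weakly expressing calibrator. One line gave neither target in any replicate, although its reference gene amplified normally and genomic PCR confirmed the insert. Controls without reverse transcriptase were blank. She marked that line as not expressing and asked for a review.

Her call is sound. The thing to establish in reviewing such a screen is which transcripts the primers detect.

Coding-region assays mislead when they amplify the plant's THIC and THI1 along with the added copies. Native expression apparently declines in double lines, even for THI1 with no riboswitch, so both totals may look normal despite a more than tenfold gain in free thiamin. A verdict then requires transgene-specific assays and separate measurements of each vitamer.

Her transgenes are recoded, and her primers amplify nothing from wild type. She is therefore already measuring transgene RNA alone, and no change in native expression could conceal it. The reference gene shows that the negative line's cDNA was usable, the calibrator shows that both assays worked, and genomic PCR shows that the insert remains.

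She should set that line aside as probably silenced. For the others, she can normalize to the reference gene, express the values relative to her calibrator and continue to vitamin measurements as usual. The screen needs no additional primers.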